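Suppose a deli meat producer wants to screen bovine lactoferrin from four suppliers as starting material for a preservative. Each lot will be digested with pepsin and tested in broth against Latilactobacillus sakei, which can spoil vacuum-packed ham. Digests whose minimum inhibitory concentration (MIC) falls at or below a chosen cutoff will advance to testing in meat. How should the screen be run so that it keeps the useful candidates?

Every digest must be stopped before testing, so the screen measures the combined result of digestion and stopping. Let M be the MIC after stopping by raising the pH, and let C be the cutoff. For at least one L. sakei strain in broth, the standard stop of 80 °C for 15 min gives an MIC near 20M.

With such a strain, a heated digest passes only if 20M ≤ C, or M ≤ C/20. Candidates with M between C/20 and C are therefore discarded even though they could meet the requirement. Heating all four lots alike does not help, because the cutoff stays where it is.

The screen should thus measure M directly. Digest each lot at 5% (w/v), pH 3.0 and 37 °C for 4 h, with porcine pepsin at 3% of the protein mass. Gradually add 1 M NaOH to pH 8.0 to inactivate the enzyme, then assay the whole digest beside a pepsin and salt blank.

Whether the advantage persists in ham needs its own test. Advance the pH-stopped digests that meet C while the blank grows.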